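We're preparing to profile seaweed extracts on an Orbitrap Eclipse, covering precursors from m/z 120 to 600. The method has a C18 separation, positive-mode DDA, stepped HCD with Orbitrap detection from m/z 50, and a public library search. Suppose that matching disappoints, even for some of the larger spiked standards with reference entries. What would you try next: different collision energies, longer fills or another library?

Before any of those, notice that all your fragment scans begin at the same low value, however large the molecule. Ions have to reach the analyser as well as be formed, and optics set to carry light ones may carry heavy ones less well. A fragment lost on the way looks just like one that was broken further.

If that happened here, your larger standards would seem overfragmented. Gentler collisions could then sacrifice useful small ions without restoring the spectrum, and another library wouldn't help.

On the original Fusion, HCD fragments above approximately five times the first mass can be poorly detected, probably for this reason, so starting at 50 can spoil spectra of precursors beyond about 250. Findings vary among laboratories even there. For your newer Tribrid it is only a suspicion, and the ratio may not carry over.

To settle it, take three standards spanning your masses and record each with first masses of 50, 70, 85 and 100. Hold collision energy, AGC target and maximum injection time constant. Look at raw intensities of the heavy fragments and remaining precursor. If they stay level, keep 50 and move on to energy. If they grow as the start rises, try 85 for the general method, add a separate acquisition from 50 for small precursors, and only then tune the energy.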